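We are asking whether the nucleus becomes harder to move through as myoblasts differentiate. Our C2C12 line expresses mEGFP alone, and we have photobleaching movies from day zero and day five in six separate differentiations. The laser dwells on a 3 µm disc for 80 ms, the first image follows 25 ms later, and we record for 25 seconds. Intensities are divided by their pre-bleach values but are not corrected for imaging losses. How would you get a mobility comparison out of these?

Plan to separate two questions: how fast most molecules move, and whether a minority moves slowly. A slow minority cannot escape the laser, so it contributes disproportionately to the bleached signal. Even a few percent can make a one-component fit report different diffusion coefficients on two days with identical fast diffusion. Some labs detect this pool with free fluorescent protein and others do not, so let your recordings decide.

1. Build a model within each measured nuclear outline, using no-flux boundaries and ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ. Give the fast and slow pools uniform starting levels of 1 − f and f.

2. Run the full 80 ms bleach and 25 ms wait, choosing the bleaching rate k to match your first post-bleach profile. Treating the bleach as instantaneous biases D downward, and one image cannot tell you how deeply each pool bleached.

3. Sum both pools over the disc and divide by the pre-bleach signal. Include imaging losses, because your curves still contain them.

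4. Fit each day by least squares over all 25 seconds, with f fixed at zero. Then release f and both coefficients, trying several starts around 0.05, 50 µm²/s and 1 µm²/s.

5. Plot mean residuals across nuclei, enlarging the first frames, where the discrepancy may be slight. Accept two pools only where they eliminate a repeatable misfit. If the slow coefficient is poorly determined, use one value for all nuclei and confirm your conclusions at both 0.5 and 1 µm²/s.

6. Compare fast D between days, then compare f, expressed for the whole nucleus before bleaching. Bootstrap entire differentiations for confidence intervals.

7. If possible, run fluorescence correlation spectroscopy and examine residuals from one- and two-component fits. A bleaching estimate two to three times below the correlation estimate suggests an inadequate model.

Describe any slow pool cautiously, since anomalous diffusion and photophysics can imitate one. Equally, finding that one component suffices does not prove that a small pool is absent.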